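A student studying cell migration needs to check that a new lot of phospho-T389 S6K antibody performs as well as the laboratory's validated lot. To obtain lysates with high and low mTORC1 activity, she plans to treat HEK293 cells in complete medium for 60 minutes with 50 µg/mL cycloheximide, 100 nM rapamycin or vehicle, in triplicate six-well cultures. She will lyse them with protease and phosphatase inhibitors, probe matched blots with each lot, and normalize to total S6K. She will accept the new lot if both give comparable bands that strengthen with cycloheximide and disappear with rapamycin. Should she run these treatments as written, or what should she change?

The comparison needs lysates that differ predictably in T389 phosphorylation, so the first consideration is whether each treatment moves it in the intended direction. Cycloheximide blocks elongation, which spares intracellular amino acids and allows short-lived inhibitors of the pathway, such as REDD1, to decay. Both effects raise mTORC1 activity within an hour. Rapamycin at 100 nM is well above what is needed to remove T389 phosphorylation in that time.

A stronger band could in principle reflect more S6K protein, and a missing band could reflect its loss. However, S6K is stable over 60 minutes, and normalization to total S6K accounts for either change. Dephosphorylation after lysis could also erase the signal, but phosphatase inhibitors are present, and such a loss would not select the rapamycin wells in triplicate.

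Another possibility is that the new lot recognizes the wrong thing. An antibody binding S6K regardless of phosphorylation would retain its band after rapamycin and fail. One binding an unrelated phosphoprotein would be unlikely to match the validated lot in both size and response to two opposing drugs. A second band near 85 kDa that follows the same pattern is expected from the longer S6K1 isoform.

Finally, complete medium already supports substantial mTORC1 activity, so the cycloheximide increase may be moderate. This would not be mistaken for a defective antibody, because the validated lot reads the same lysates on a matched blot and shows how large the increase really is. Effects of either drug on migration have no bearing on a reagent comparison.

She should run the treatments as written and apply her stated acceptance criteria. There is good reason to be confident that they will provide the high and low signals needed to judge the new lot.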